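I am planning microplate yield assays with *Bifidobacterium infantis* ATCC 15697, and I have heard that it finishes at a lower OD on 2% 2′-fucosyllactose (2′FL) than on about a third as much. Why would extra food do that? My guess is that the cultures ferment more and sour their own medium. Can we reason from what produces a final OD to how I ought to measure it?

The cause is unknown, but the method follows from how the readings behave.

1. Final OD measures light scattered by the cells present at the end. When sugar is scarce, it limits growth, so adding more raises OD.

2. If excess sugar had no effect, OD would then level off, and any generous dose would reveal the maximum. Testing only at 2% relies on this assumption.

3. The assumption fails for this strain on BASF 2′FL, in anaerobic microplates of modified MRS without acetate or Tween 80. OD peaks at 0.4–0.8% and is down by nearly half at 2%. At 0.2% it is lower still. Other conditions need their own check.

4. If extra fermentation explained the fall, you would expect more products at 2%. Those cultures hold no more of the main fermentation products than peak cultures do, so simple acid or end-product buildup is probably not the explanation.

5. Products reflect acidity only indirectly, so measure pH itself. Grow cultures on 0.6% and 2% on one plate, at equal medium strength, for 72 hours. Resuspend, then read OD and pH. If the low-OD wells are no more acidic, acidification alone is unlikely to be responsible. If they are more acidic, repeat with more buffer.

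6. Scattering also depends on clumping and cell size. To describe the gap as biomass, confirm it with cell counts or dry mass.

7. Whatever the mechanism, both too little and too much sugar understate attainable OD, and two points cannot locate a peak. You therefore need a series spanning the rise and the fall.

Run 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, report every OD with its concentration, and take the yield from near the peak.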